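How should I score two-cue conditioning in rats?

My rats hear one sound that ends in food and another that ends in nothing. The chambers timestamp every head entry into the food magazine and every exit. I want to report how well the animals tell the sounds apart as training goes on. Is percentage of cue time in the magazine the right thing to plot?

Best answer: Time alone misses learners, because identically trained rats may stay longer, visit more often or arrive sooner, and can switch during training. Plot time, entries and reversed latency (cue duration minus first-entry latency, zero without a visit).

Then, separately for each rat, pool trials across cues and sessions, z-score the three measures and run principal component analysis. Orient the first component toward approach and compare its scores between cues, reporting the raw measures alongside. Support comes from one laboratory, so check that the scores follow each rat's clearest measure.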